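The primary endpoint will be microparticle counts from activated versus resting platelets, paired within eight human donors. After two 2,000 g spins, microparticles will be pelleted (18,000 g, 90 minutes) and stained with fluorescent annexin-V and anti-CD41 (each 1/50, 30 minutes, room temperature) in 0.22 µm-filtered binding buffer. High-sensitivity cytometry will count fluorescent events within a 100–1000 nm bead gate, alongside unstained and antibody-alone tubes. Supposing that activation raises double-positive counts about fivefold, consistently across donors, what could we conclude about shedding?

A double-positive event must carry both annexin-V, marking exposed phosphatidylserine, and anti-CD41, marking platelet origin. Reagent aggregates can fall within the size gate, but they would generally carry only one colour, and the antibody-alone tubes will show the antibody's contribution. Resting and activated samples also receive the same reagents at the same dilution, so aggregates would add similar background to both, shrinking the ratio. They would not create a fivefold rise across eight paired donors.

We will therefore conclude that activation increases shedding, yielding about five times as many phosphatidylserine-exposing, CD41-positive microparticles within the range that the cytometer detects.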